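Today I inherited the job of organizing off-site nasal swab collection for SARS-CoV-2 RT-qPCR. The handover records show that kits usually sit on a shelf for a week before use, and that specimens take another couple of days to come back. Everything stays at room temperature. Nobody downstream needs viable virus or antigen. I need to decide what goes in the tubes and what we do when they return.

Proteinase K must be in the tube before the swab is. My instinct was to save it for arrival, fearing it would die in water, but it lasts a fortnight on the shelf, and waiting leaves nasal RNases free to act. I'll aliquot 1 mL of nuclease-free water with enzyme at 0.4 mg/mL. Returns get 37°C and then 75°C, half an hour apiece, within three days and with lids never lifted. I'll regard them as infectious pending validation. Since support is modest, paired patient swabs must agree before I report anything.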